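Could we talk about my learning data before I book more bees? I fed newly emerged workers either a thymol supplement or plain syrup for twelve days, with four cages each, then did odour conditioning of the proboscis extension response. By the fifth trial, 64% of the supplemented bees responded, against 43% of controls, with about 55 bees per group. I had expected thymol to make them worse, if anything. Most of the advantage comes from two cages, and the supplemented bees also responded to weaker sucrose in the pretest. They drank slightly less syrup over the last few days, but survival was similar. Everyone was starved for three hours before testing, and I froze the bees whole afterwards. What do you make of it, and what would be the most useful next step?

I wouldn't call this better learning yet. The likeliest explanation is that the thymol bees were hungrier or more sucrose-responsive, which itself improves conditioning. They drank less, so three hours without food may not have equalised motivation. Chance is also plausible, with two of four cages supplying most of the advantage. Those two may have held more forager-like bees, which appear by day eight in very uneven numbers among cages. Foragers tend to respond to weaker sucrose and condition more readily.

The most useful next step is reanalysis, before booking bees.

1. Plot all eight cages' learning against intake and sucrose responsiveness. See whether the two best also drank least.
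2. Fit a binomial mixed model with cage as a random effect, with and without pretest score. If the advantage disappears among equally responsive bees, motivation is a sufficient explanation, although thymol could still be causing it.
3. Score the frozen bees' hypopharyngeal glands blind. Shrunken glands suggest a forager-like state, best confirmed by comparing cuticular hydrocarbons with hive nurses and foragers. Tabulate state by cage and treatment, and fit the model with and without it, since thymol might itself speed maturation.
4. If it still looks worth pursuing, repeat with about eight cages per treatment across three colonies. Feed bees to satiation before a fixed fast, match them on sucrose responsiveness and score blind. Add an unrewarded odour and a 24-hour memory test. Controls rationed to the thymol group's intake would help separate eating less from a direct effect.

Skip the frozen bees' crop contents and sugar levels, since sucrose rewards during training will have blurred them. Better odour discrimination in matched bees, consistent across cages, would persuade me that thymol improves learning.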